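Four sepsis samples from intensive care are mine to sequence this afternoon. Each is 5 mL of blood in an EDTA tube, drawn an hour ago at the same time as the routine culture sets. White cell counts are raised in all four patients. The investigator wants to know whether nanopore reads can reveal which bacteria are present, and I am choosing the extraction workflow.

Would host depletion be wasted here? It usually is for positive culture broth, where microbial DNA already dominates and a gain of around 1.6-fold hardly justifies risking dirty extracts and dead pores. But these tubes came straight from the patients, with no growth step. Virtually all their DNA will be human, and filtering reads afterwards cannot recover bacteria that were never sequenced. I will use our normal host-depleting extraction, include a blank, and check purity before loading. Bacteria may still be too scarce to detect, so the cultures remain essential.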